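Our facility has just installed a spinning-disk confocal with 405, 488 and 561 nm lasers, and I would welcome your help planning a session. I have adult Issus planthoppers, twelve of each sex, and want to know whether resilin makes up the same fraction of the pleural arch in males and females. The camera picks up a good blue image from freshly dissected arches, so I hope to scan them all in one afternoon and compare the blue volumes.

Allow an extra night for staining. On a spinning disk, just as on a point scanner, 405 nm light makes chitinous cuticle glow blue and probably excites resilin poorly. An apparent sex difference could therefore be a difference in cuticle.

1. Clean the arches and photograph them under wide-field ultraviolet through a DAPI filter set.
2. Leave them overnight in PBS containing 1% Triton X-100 and 0.01 mg/ml Acridine Orange. This supplies the contrast you need.
3. Capture resilin with the 488 nm laser and a filter passing about 520–580 nm. Capture cuticle with the 405 nm laser and a filter near 410–465 nm.
4. Measure an unstained arch at 488 nm to set the background cutoff, and keep the settings identical for both sexes.
5. Count dye-positive voxels as resilin, R, and the remaining blue voxels as cuticle, C. Compare R/(R + C), using one value per animal.

Try one arch first to confirm that signal reaches its full depth. The dye is not specific to resilin, so look for a single stained region matching your photograph.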